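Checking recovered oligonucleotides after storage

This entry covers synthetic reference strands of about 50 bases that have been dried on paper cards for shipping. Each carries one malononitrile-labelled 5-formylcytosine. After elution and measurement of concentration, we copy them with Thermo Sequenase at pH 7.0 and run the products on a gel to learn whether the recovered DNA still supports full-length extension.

1. Set dATP to 37.5 µM and dGTP to 150 µM, with dCTP and dTTP at 75 µM each. This favours G opposite the adduct, which improves read-through.
2. Do not supplement dATP because the adduct "reads as T". Inserting A makes the enzyme pause, and the short products mimic storage damage.
3. Allow two hours at 60 °C, as the adduct is copied slowly.
4. Compare with frozen stock treated identically. Some pausing can persist in intact DNA, and the mix has not been validated for card eluates.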